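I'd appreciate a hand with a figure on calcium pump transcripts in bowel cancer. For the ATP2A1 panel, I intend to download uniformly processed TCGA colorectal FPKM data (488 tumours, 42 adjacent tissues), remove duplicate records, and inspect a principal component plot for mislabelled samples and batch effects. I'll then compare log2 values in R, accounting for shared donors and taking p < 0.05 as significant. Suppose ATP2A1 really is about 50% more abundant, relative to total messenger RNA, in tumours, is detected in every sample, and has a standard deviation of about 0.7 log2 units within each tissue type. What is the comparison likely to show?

Let's start with what this comparison was built for: reasonably abundant, polyadenylated transcripts in samples with broadly similar RNA composition. It relies on having enough reads per gene, and on the denominator meaning the same thing in both groups. ATP2A1 is polyadenylated, but it encodes the fast skeletal muscle pump, so we should expect little of it in bowel.

Could low abundance spoil things? It would if many values were zero or counting noise swamped the difference. Here every sample has a signal, and the 0.7 standard deviation should already include that noise. We do need care with the transformation, because adding 1 to FPKM values below 1 would shrink the apparent fold change. It would shrink the spread too, leaving significance much less affected. With no zeros, we can simply take log2(FPKM).

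What about the denominator? Tumours and adjacent tissue differ in cell composition and in their dominant transcripts, which could mislead us about copies per cell. However, our 50% increase is defined relative to total messenger RNA, which is essentially what FPKM tracks. We would need an opposing technical bias approaching 1.5-fold to erase it, and that is unlikely with uniform processing and no batch separation on the principal component plot.

Now we can put in the numbers. The difference is log2(1.5), or 0.58. Treating the groups as independent, the standard error is 0.7 × √(1/488 + 1/42), about 0.11, giving a t statistic near 5. Accounting for shared donors should change that only modestly.

We should therefore see significantly higher ATP2A1 in tumours, by about 0.6 log2 units, with a 95% interval of roughly 0.36 to 0.81. The p value will very probably be below 0.001, and power is above 99%. The two distributions will overlap considerably in the figure, with the tumour median clearly higher.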